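How much of a result belongs to the label? I've been reading that mNeonGreen forms spots in nematode neurons with nothing attached to it, probably by aggregating. A diffuse protein fused to it could seem to occupy an organelle, even at low expression.

Something similar troubles probes that crosslink to RNA. A built-in retrieval tag can collect so many bystander transcripts that the true target disappears in sequencing, probably through weak binding by the tag or linker. In both cases, the reporter contributes behaviour of its own.

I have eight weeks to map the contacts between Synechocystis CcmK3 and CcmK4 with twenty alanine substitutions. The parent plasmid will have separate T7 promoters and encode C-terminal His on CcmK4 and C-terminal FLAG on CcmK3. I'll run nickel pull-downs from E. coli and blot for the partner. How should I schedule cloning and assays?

All twenty mutants would descend from one labelled version, so anything its labels do to stability or binding would run through the whole series. My His and FLAG occupy the place of the fluorophore and retrieval tag. Those add false signal, whereas my arrangement is known to lose real signal. I could spend two months comparing barely visible bands.

The first job on the calendar must be the parent. C-terminally tagged CcmK4 appears to be proteolysed, and tagging matching ends weakens the partner band. I'll build N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3, and run it beside a control co-expressing His-tagged and FLAG-tagged CcmK4. Only once I have intact bait and a clear partner band will I order the substitutions, then assay them in batches containing both parent and control.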